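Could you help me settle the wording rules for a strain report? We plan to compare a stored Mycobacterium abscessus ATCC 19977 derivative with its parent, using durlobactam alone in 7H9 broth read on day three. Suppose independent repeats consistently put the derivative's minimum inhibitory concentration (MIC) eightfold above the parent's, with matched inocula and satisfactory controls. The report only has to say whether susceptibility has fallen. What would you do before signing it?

Broth MICs ordinarily vary by about one doubling, so a repeatable shift of several doublings is evidence of a real change. Your supposed eightfold rise is three doublings, comfortably beyond that variation.

There is a known trap with durlobactam in this strain background, but it concerns negative results. A derivative lacking PonA1 rises more than sixteenfold on 7H10 agar at five days while moving twofold or not at all in 7H9 broth at three days. A flat broth result would therefore call for agar dilution. In your scenario, broth has already detected the change, and an agar plate is unnecessary for the question you are asking.

I would finish the report in the usual way.

1. Record that the drug-free wells grew, the sterility wells stayed clear and the inocula were matched. These are the routine controls you describe.

2. For each culture, take the lowest durlobactam concentration that prevented visible growth on day three. Use the same reading rule for parent and derivative.

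3. Divide the derivative's MIC by the parent's within each run, and list the repeats individually so that readers can see their agreement.

4. Compare the ratios with a stated criterion. A repeatable rise of fourfold or more is a reasonable working choice, and eightfold clears it.

5. Give the actual MICs in mg/L, together with the medium and reading time, since the size of a shift can depend on the assay conditions.

6. Keep the conclusion to susceptibility in the laboratory. The ratio does not identify a mutated gene, and your criterion is not a clinical breakpoint or a prediction of treatment failure.

If the repeats come out as you suppose, sign the report on the broth data, stating that durlobactam susceptibility has fallen, with an eightfold MIC increase in 7H9 at three days.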